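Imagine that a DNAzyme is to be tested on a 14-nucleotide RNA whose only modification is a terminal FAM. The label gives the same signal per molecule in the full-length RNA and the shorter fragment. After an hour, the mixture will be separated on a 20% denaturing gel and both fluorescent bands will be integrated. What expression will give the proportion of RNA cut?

Let a lane contain N labelled molecules, of which a proportion x has been cut. Each cut yields one fluorescent fragment. If a fragment contributes p units of signal and a full-length molecule contributes s, the background-subtracted bands are

P = pNx and S = sN(1 − x).

Solving for x gives

x = P/[P + (p/s) × S].

The ratio p/s needs measuring when cleavage separates a dye from a quencher. An intact FAM–BHQ1 RNA, for instance, can show over half its product's brightness on a denaturing gel, so neither strong quenching nor equal brightness can be assumed for it.

This substrate carries FAM alone, and both species are equally bright. Thus p/s is one, and the expression reduces to x = P/(P + S). Because N has cancelled, small loading differences between lanes do not matter either.

Locate the full-length band with a no-DNAzyme control, scan the unstained gel within the detector's linear range and subtract local background. Then report P/(P + S) as the proportion cut.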